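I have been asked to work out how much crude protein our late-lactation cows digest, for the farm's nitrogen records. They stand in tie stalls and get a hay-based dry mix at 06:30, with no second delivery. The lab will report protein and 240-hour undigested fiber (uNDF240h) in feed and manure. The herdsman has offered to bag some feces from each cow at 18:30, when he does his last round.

First I need to move the collection to 14:30, about 8 hours after feeding, and repeat it on three days. His round falls at 12 hours, when fecal uNDF240h tends to be near its peak. Although my question concerns protein, the marker is in my equation, with everything on a dry basis:

Protein digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal protein / diet protein)]

Marker-rich evening feces would probably make the cows look better at digesting protein than they are. Switching to mornings would not help, since the marker, and the fiber digestibility calculated from it, are usually lowest 0–4 hours after feeding.

If he can't manage afternoons, I'll keep 18:30 and add 06:30, as the next feed arrives. Averaging those should roughly balance the high and the low.

These times rest on little evidence, so for several cows I'll also cover the clock at 3-hour intervals and pool equal dry weights by animal. If my shortcut consistently falls on one side of those composites, I'll move it.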